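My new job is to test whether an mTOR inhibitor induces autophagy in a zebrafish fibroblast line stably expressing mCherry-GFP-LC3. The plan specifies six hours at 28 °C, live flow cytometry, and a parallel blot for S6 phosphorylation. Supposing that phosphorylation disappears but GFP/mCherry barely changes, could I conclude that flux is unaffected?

Anyone would first ask whether the drug works in fish cells, but the blot would answer that. What bothers me is that the treatment could alter both terms of my fraction, and then a steady quotient says little. I remember that surfactant can enlarge a spray droplet's footprint while also inflating the droplet with air, so spread relative to starting size misses the improvement.

My starting size is mCherry. Lysosomes digest it after quenching GFP, so both could fall and I'd dismiss a working inducer. Human cells can show this by six hours, though not in every lab's hands. In fish cells I can only suspect it until I inspect each channel.

So I couldn't conclude that. I'll dose cells expressing mCherry-GFP without LC3 alongside, normalise each colour to same-plate vehicle, and divide reporter by control to get R. Then 1 − R(GFP) scores autolysosome formation and 1 − R(mCherry) scores degradation. If both exceed vehicle noise across three independent experiments, and bafilomycin A1 largely prevents the losses, I'll report increased flux.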